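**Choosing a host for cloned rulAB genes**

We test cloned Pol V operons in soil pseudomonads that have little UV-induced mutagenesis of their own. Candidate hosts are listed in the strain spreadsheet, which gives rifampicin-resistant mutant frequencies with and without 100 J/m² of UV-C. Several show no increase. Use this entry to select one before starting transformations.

1. Treat those negatives as unresolved, because excessive killing can mask active Pol V.
2. Retest at 0, 2, 5, 10, 20 and 100 J/m², since gentler exposure may reveal strong induction. This range is provisional, so go lower if 2 J/m² kills heavily or responds most.
3. Count survivors immediately, because regrowth hides losses.
4. After dark recovery, divide median irradiated by median unirradiated mutant frequency. Shortlist hosts that stay near one at well-survived low doses, where negatives are informative.
5. Check their genomes, since even UV-sensitive strains can harbour several rulAB operons.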